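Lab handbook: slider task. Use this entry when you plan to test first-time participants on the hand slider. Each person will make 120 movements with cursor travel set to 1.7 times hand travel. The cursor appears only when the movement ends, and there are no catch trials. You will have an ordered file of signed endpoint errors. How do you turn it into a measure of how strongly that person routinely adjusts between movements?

1. Plot the errors and plan to exclude their initial decay. Rates are lower early than late, probably because newcomers are learning the mapping. Fitting the whole file can therefore disguise different starting errors as different adaptation.

2. Find the settled portion. Compute a robust mean and 95% confidence interval for the final 10 errors, then recompute after adding each earlier trial until all 120 are included. Keep the span with the tightest interval, so that the cutoff suits the individual.

3. Fit e[t+1] − e[t] = b0 + b1·e[t] within that span, using robust regression to limit the influence of stray movements. The rate is −b1.

4. Also fit the whole file and the final 40 trials, because this selection rule has support from simulation but no established advantage in people.

5. Reshuffle the late errors repeatedly and refit. Independent noise produces rates near one, so claim no correction for values within the shuffled range.

6. Report the settled rate if the late estimates agree and drift has stopped. If not, try a longer session first.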